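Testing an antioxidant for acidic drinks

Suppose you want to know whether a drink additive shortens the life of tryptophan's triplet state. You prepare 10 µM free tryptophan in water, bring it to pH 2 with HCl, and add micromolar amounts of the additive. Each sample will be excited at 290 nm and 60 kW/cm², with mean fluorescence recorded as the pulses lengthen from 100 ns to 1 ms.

The standard analysis assumes that fluorescence only falls as dark states fill, but in unbuffered acid it climbs between pulse widths of 0.5 and 10 µs. This climb, probably caused by excitation-driven proton transfer, overlaps triplet relaxation and could conceal the quenching you seek. Sub-millimolar buffer does not remove it, whereas 40 mM HEPES makes it negligible. Where a formulation forbids that much buffer, include proton exchange in the kinetic model. Otherwise, prepare every sample, including the additive-free control, in 40 mM HEPES and then adjust to pH 2.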